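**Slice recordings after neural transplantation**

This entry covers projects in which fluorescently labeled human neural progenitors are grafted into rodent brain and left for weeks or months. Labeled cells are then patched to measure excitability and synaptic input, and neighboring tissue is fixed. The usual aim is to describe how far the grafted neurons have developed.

A quick summary may call a graft immature and poorly connected when its most advanced neurons were never sampled. Reporters, including those at AAVS1, can be silenced during neuronal differentiation. The resulting bias is plausible but unquantified, so test each cohort.

1. Check labeling before surgery, so that later loss can be distinguished from an initially mixed culture.

2. Locate STEM121-positive, MAP2-positive cells while blind to the reporter. This gives a denominator that includes silenced neurons.

3. Grade their native signal as bright, dim or absent, using live slices as the standard. The targetable share in each animal shows how much of the graft your recordings represent.

4. Repeat the grading for human cells expressing SOX2 or DCX. If these are easier to see, your sampling favors immaturity.

5. Record dim and dark cells with a dye fill, then stain for human and neuronal markers. This directly tests whether the overlooked neurons behave differently.

6. Restrict claims to reporter-positive cells unless nearly all neurons were visible or selection ignored fluorescence. Lost signal alone does not demonstrate maturity, because human neurons develop slowly.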